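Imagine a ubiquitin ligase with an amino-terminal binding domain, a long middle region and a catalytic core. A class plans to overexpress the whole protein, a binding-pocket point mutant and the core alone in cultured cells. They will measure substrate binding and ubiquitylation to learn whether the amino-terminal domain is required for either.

Question 1. If the mutant and core both fail, is the domain required?

That does not follow. The mutant retains an altered domain, and the core also lacks the middle region. With overexpressed DTX2 in HEK293T cells, the WWE point mutant does not induce tankyrase fragment modification and the core does not bind, yet deleting just the WWE domains preserves both activities. This is grounds for checking the class's ligase.

Question 2. What should they add?

Most importantly, they need a deletion of the amino-terminal domain that keeps the entire middle region. They should express it alongside wild type, point mutant and empty vector at two or three doses. Binding and modification are scored separately, above background, at matched amounts of soluble protein.

Question 3. How should they interpret that construct?

If it fails or works only in excess, they cannot call the domain dispensable, and calling it required takes evidence of proper folding. Activity cannot tell them whether the whole protein uses the domain. If it works at matched levels, they should conclude that the remainder is sufficient in their assay.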